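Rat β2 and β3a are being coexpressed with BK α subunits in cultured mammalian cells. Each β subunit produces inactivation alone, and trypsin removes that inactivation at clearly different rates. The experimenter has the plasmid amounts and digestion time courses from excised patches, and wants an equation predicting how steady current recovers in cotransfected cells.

Titrate the plasmid ratio and fit one shared competition factor, s, because expression alone does not predict incorporation. In oocytes, human β2 masks equimolar mouse β3a, requiring 4- to 24-fold β3a excesses. These cells need their own calibration.

Doses Q2 and Q3 compete with weights sQ2 and Q3, giving β2 fraction p = sQ2/(sQ2 + Q3). Their inactivation domains survive with probabilities a = exp(−t/τ2) and b = exp(−t/τ3), measured separately. Recovery requires losing all four, so random mixing gives normalized current [1 − pa − (1 − p)b]^4. Check that one s fits every ratio.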